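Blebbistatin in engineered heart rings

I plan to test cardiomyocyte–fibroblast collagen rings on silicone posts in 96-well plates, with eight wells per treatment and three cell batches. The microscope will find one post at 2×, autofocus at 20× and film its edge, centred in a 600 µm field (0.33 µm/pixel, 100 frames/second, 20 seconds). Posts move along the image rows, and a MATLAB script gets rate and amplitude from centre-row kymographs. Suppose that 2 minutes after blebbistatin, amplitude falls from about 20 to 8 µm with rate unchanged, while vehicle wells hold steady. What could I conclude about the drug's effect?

I first want to know whether the imaging could manufacture this drop. At 0.33 µm per pixel, the movement goes from about 60 pixels to 24, both easily resolved, and 100 frames per second samples a twitch well. Relaxation could shift the post's resting position, but the edge is centred with about 300 µm to spare on either side. Since it moves along the rows, the kymograph captures the full excursion, provided I measure each beat from its own baseline.

Next I wonder about light, because blue illumination inactivates blebbistatin and can make it phototoxic, which vehicle wells wouldn't reveal. A brief transmitted-light recording should deliver far less blue light than fluorescence excitation, though, and inactivation would shrink the effect. Steady beating at the same rate also argues against gross injury. A red filter would remove the concern cheaply.

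Finally, two minutes may be too early for the drug to equilibrate through the ring. That limits what I can say about potency or maximum effect, but doesn't undermine the fall. With 20 seconds of filming per well, I need to stagger dosing to keep that interval consistent.

I would conclude that blebbistatin acutely reduces twitch amplitude by about 60% at this dose and time, without changing beating rate. With linearly elastic posts and an unchanged ring position, that means about 60% less active twitch force. This is the negative inotropic effect expected from myosin inhibition with pacemaking preserved, and the eventual inhibition may be greater.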